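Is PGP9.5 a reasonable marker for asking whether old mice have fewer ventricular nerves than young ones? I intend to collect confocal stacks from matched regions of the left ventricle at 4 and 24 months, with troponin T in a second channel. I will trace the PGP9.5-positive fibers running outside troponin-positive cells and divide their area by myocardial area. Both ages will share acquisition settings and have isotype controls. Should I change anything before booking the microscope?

No, that design answers your question.

PGP9.5 causes trouble when the measurement pools nerves with muscle. The protein is the enzyme UCHL1, and cardiomyocytes make most of it in mouse myocardium, healthy or not. A blot of ground ventricle therefore mainly reflects muscle, and averaging fluorescence over an entire image mixes the sources in the same way. With either readout, a small shift in myocyte expression could pass for a change in nerve supply or conceal one.

You are resolving individual fibers and accepting only those outside troponin-positive cells. The UCHL1 inside myocytes never enters your numerator, however much of it there is. Should old myocytes turn out brighter or dimmer than young ones, they will still be excluded. Your isotype controls establish background, and matching the regions keeps ordinary anatomical differences in nerve density from looking like an effect of age.

Book the microscope, trace the fibers as planned, and report their area per myocardial area as ventricular innervation at each age.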